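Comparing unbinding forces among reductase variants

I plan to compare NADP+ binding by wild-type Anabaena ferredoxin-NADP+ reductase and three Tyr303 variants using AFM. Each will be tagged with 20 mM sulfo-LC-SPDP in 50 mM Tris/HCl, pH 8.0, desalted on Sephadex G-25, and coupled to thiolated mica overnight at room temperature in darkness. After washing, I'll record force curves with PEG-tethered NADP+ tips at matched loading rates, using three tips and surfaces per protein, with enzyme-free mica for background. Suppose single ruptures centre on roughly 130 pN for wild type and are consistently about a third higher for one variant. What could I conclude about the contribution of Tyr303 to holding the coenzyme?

Let's imagine we got the ranking wrong despite clean enzyme-free mica. That control cannot see damage from tagging. But SPDP mostly modifies exposed lysines, which all four proteins share, and unfolded or obstructed molecules should mainly give missed binding or scattered adhesion. To mislead us, damage would have to create a reproducibly stronger interaction in just one variant, which is unlikely.

Going back another step, we find Tris competing for the NHS ester. An amine-free buffer would be more efficient, but Tris is a hindered, sluggish amine, 20 mM reagent is a large excess over protein, and we need only one anchor per enzyme. Lower labelling would reduce how often we see events, leaving the force of single ruptures much the same.

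So we can read roughly 175 versus 130 pN as a mechanically stronger complex in that variant at this loading rate. Tyr303 is then dispensable for holding NADP+ and, relative to that replacement, loosens the grip. This fits its position stacked against the flavin, where the nicotinamide must displace it, and a role in promoting coenzyme release. We cannot translate this into a third more affinity or binding energy, and the replacement residue may contribute contacts of its own.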